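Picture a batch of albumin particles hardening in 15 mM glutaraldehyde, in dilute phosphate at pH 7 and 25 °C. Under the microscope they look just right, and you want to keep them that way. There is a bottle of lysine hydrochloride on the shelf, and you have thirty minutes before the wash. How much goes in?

You may want to pour in plenty, but chloride comes along, and salt can act as a brake. Color can form more slowly at 200 mM than at 20 mM, while overnight readings conceal the delay. Around 50 mM is a tentative best guess, so test it. Run particle-free solutions spanning 20 to 200 mM at constant pH, plus 50 mM with 150 mM NaCl to reveal salt's effect. Track absorbance at 437 nm, divide by the plateau the high doses eventually share, and choose the thirty-minute leader. Because color is indirect, check that your washed particles stop changing.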